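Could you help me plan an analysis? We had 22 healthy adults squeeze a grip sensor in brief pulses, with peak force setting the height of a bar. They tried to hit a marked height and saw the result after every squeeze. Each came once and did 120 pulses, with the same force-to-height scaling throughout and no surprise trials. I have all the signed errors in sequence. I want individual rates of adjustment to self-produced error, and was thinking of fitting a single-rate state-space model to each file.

The most important decision is which pulses to analyze. Your participants arrived without knowing how much force moves the bar, so their first errors are probably large and in one direction. Those errors would drive your single-rate model, whose estimate would describe later behavior only if the rate never changed. An ordinary regression over all 120 is vulnerable too, and tends to come out low. I would proceed as follows.

First, find each person's stable stretch. Run a bisquare robust regression containing only an intercept on pulses 111 through 120. Multiply the intercept's standard error by 2·t(0.975, n−1), with n the pulse count, to get the 95% interval width. Bring in pulse 110 and repeat, continuing until all 120 are included. Take whichever stretch gave the minimum width. Extra settled pulses generally sharpen the mean, whereas pulses from the learning period blur it.

Second, look at that stretch on a plot. It should hover around zero without a trend. The search produces an answer even for a participant who was still improving at the end, so flag anyone whose stretch drifts or is very brief.

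Third, using only those pulses, robustly regress the next error minus the current error on the current error, with an intercept. The negative of the slope is your rate. Tabulate it with its confidence interval and pulse range.

Fourth, drop a few more pulses from the front and confirm that the rate holds. The selection rule is backed mainly by simulation and has not been compared with likelihood-based state-space fitting, so this check on your own data matters.

Finally, repeatedly scramble the order within each stretch and recalculate. Independent noise alone produces a rate near one, so present your values as indices alongside that reference. Claiming a percentage corrected would require an explicit noise model, which these settled pulses may constrain poorly.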